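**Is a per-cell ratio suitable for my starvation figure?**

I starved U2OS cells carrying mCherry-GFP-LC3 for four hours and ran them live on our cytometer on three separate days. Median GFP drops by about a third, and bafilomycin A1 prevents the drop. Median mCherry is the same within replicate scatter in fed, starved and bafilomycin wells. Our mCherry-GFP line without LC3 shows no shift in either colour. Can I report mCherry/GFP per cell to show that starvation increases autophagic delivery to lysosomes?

**Best answer:** Yes, the ratio suits these data.

It becomes misleading when lysosomes digest enough reporter for mCherry to decline along with GFP, which can happen within six hours. Division then removes the shared decline, and each colour needs its own score, corrected against a line lacking LC3. Your mCherry holds steady in every condition, however, so there is no shared decline to remove. You also get the benefit of reduced noise from differences in expression between cells.

Gate on live, single, reporter-positive cells and compute mCherry/GFP for each event. Take each well's median and divide it by the fed value from the same plate. Plot the three days as your independent replicates, with the bafilomycin condition alongside. Losing a third of the green signal at constant red should raise the ratio roughly 1.5-fold, which you can describe as increased delivery to acidic compartments.

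Labs have had mixed experiences with mCherry stability, so look at the red medians again if you extend the starvation, add a drug or change clones.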